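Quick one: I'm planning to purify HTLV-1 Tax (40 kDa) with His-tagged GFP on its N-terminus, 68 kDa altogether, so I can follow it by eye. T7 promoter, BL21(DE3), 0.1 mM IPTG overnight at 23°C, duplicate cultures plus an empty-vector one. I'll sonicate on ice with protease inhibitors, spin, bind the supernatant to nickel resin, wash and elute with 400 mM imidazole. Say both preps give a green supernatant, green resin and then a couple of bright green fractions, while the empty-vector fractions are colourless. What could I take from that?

The colour follows folded GFP, and the resin selects for the His tag. Both sit at the N-terminal end, so neither requires Tax to be present.

During expression, translation that stops early within Tax, or proteolysis of the linker or poorly folded Tax, leaves a stable, soluble His-GFP fragment. Inhibitors added at lysis cannot reverse overnight cleavage inside the cells. Meanwhile, Tax is cysteine-rich and prone to aggregation in E. coli. Gentle induction helps, but much of the intact fusion may still be left in the pellet. The spin therefore enriches for fragments. As a rough illustration, if 10% of molecules are clipped and only 5% of the rest stay soluble, about two thirds of the soluble tagged molecules lack intact Tax.

Nickel then captures both forms, and 400 mM imidazole releases them together, although aggregated fusion may stay on the resin. Every step would look green even if no intact fusion survived. The empty vector excludes colour from the host, but duplicate cultures would simply reproduce the same cleavage.

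The result would show recovery of soluble, folded, His-tagged GFP, without establishing that Tax is attached. A mixture rich in His-GFP and short fusions is likely. Whole cells, pellet, supernatant and eluate should be compared by SDS-PAGE using boiled samples, with an anti-GFP or anti-His blot, looking for 68 kDa against roughly 28 kDa and intermediate bands. An antibody to the Tax C-terminus would confirm full length, which helps because GroEL and DnaK run near the fusion.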